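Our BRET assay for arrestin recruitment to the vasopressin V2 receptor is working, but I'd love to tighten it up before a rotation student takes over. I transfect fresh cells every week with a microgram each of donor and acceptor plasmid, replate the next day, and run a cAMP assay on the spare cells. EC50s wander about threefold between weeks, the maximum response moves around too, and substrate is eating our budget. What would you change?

Cut the donor DNA first, since excess receptor dilutes the BRET response and variable expression shifts both EC50 and maximum.

1. Try 50 to 100 ng of donor with 1 µg of acceptor, topping up with empty vector. Titrate once and choose a ratio on the plateau, where small expression differences matter least.
2. Transfect one large batch and freeze single-use aliquots, checking that thawed cells work in both assays. Expect the cAMP EC50 to rise with less receptor. A stable pool is better if the project will run for many months.
3. Fix the cell number, temperature and timing, for example 30,000 cells per well, read at 37°C ten minutes after agonist.
4. Use single-use vasopressin aliquots and dilute in 0.1% BSA, because peptide sticks to plastic.
5. Titrate substrate after lowering the donor. Try 2.5 µM coelenterazine h for Rluc, or furimazine stock at 1:500 to 1:1,000 for NanoLuc, keeping both channels well above background. White half-area plates roughly halve consumption again.

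Have the student run a vasopressin reference curve on every plate, normalize to its maximum, and log raw donor counts and acceptor fluorescence. EC50s within twofold are a reasonable target.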